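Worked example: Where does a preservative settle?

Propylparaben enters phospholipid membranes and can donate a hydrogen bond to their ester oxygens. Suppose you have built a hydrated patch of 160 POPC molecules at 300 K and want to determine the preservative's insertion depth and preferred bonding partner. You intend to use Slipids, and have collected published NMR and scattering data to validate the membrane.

Validate the region where the preservative binds. The 2020 parameters offer better headgroups and an unchanged area, but misrepresent how the sn-1 chain leaves the backbone.

Simulate pure POPC with both original and updated parameters. Score each chain's order against NMR separately, and look for artificial differences exceeding 0.02 between paired hydrogens at sn-1 C2 and C3. Then require the sn-1 ester to be buried deeper than sn-2, allowing for block-averaged uncertainty. These criteria point to the original. Evidence remains sparse, so test any preferred bonding partner with both sets.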